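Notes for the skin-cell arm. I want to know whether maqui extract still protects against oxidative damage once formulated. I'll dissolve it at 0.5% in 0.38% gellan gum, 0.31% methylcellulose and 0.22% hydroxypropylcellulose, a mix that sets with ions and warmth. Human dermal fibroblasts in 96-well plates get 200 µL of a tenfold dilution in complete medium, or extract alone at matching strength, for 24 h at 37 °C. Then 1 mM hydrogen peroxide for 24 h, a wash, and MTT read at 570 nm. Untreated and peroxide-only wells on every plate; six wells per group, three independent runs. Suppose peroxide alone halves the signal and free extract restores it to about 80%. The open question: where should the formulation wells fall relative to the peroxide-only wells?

After tenfold dilution, the wells contain 0.05% extract, or 500 µg/mL, with 0.038% gellan, 0.031% methylcellulose and 0.022% hydroxypropylcellulose. Total polymer is therefore below 0.1%.

The mix is designed to set, so the thing to weigh is whether it could withhold the extract or smother the cells. The cellulose ethers are far too dilute to form a thermal gel. Calcium and other ions in the medium may give the gellan a weak, loose network, but that would be over 99% water, with pores much larger than anthocyanins, oxygen or peroxide. Small polyphenols diffuse a few millimetres in roughly several hours, and the liquid is only about 6 mm deep, with extract distributed throughout it from the start. A 24-hour pretreatment gives ample time for exposure. Some polyphenol may bind reversibly to the polymers, which could modestly reduce the free dose, but is unlikely to remove its activity.

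These polymers are generally well tolerated by fibroblasts at such concentrations. The wash before MTT should also remove most of the dilute polymer and residual extract, limiting any direct contribution to the colour. The cells should therefore experience much the same treatment as those given free extract.

The formulation wells should fall clearly above the peroxide-only wells and close to the free-extract wells, at roughly 70–80% of the untreated signal compared with 50% for peroxide alone.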